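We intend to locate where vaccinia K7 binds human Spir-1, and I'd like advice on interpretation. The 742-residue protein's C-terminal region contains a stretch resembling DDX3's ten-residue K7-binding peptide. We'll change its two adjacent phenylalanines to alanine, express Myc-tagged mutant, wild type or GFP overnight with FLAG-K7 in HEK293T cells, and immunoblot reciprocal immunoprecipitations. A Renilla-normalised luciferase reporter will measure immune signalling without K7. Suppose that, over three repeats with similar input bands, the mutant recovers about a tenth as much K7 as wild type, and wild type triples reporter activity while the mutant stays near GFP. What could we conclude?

Your mutant could differ from wild type in its folding as well as in two potential contact residues. Phenylalanines are often buried, and Spir-1's C-terminal region includes a FYVE-type membrane-binding domain, so structural damage could remove binding and signalling together. To explain your numbers, though, it would have to disable roughly nine tenths of the protein while leaving its soluble level unchanged. Similar inputs argue against gross instability or aggregation, although they can't exclude a local change. More persuasively, you chose the site for its resemblance to a known K7 ligand, and DDX3 presents its phenylalanines on a flexible segment that needs no folded domain. Loss of a contact is the likelier explanation, and loss of signalling fits a viral antagonist covering a site the host uses.

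Renilla normalisation cancels transfection differences only if the constructs don't themselves alter Renilla expression. Wild type would have to lower it about threefold relative to both GFP and the mutant to create your result. That is unlikely and would be obvious in the raw counts. Tag and expression level are already matched between the two Spir-1 proteins.

You could conclude that the phenylalanine pair is needed for efficient association with K7 and for Spir-1's enhancement of this reporter. Because the reporter assay contains no K7, the signalling defect reflects a function of Spir-1 itself. The best reading is that K7 recognises a DDX3-like motif that also contributes to signalling. These data would not yet establish direct contact or show that K7 inhibits Spir-1 by occupying the site. Binding of purified K7 to the wild-type peptide, but not the alanine version, would establish the contact independently of Spir-1 folding.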